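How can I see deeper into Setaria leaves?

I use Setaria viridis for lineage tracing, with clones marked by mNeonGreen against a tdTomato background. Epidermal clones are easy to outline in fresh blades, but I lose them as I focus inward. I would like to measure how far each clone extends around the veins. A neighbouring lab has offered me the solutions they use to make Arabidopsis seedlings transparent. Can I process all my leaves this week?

Try a spare leaf first, because your clone marker may not survive. I assume they are offering formaldehyde and ClearSee. In rice blades, mNeonGreen is poorly retained through that treatment, even if the surface is scraped or fixation runs overnight. By contrast, tdTomato, mKOκ and mTurquoise2 persist after a 1.5-hour fix. Good red signal therefore cannot vouch for your green clones.

I would image live. Scrape the adaxial face of a wet segment, about 4 cm long, two or three times with a razor. Mount it in PBS with that face towards the objective. Record epidermal clones beforehand, and check that deeper cells remain intact.

If deep autofluorescence makes clearing essential, consider mClover3. In rice it needs scraping followed by three hours in fresh 4% formaldehyde with 0.1% Silwet L-77. Use vacuum throughout at room temperature, cycled five times initially and then at 15-minute intervals.

This is qualitative guidance from another species. Check it by viewing live, just-fixed and cleared portions of one Setaria leaf at equivalent depth and settings, with wild-type controls.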